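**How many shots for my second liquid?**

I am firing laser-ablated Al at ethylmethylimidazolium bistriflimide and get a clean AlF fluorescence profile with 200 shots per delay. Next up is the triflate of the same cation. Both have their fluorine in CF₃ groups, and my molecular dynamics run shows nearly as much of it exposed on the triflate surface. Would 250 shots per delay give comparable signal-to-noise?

The switch to triflate is what matters here. Despite similar exposure, expect only 0.07–0.10 of your bistriflimide signal, probably because of competing reactions or AlF loss.

Plan from that anion-specific ratio, r. Multiply your shots by 1/r if signal shot noise dominates, or 1/r² if background dominates. At r = 0.07, you need roughly 3,000 or 40,000 shots per delay.

Start near 40 J/cm². The range comes from one apparatus, so check it by alternating your two liquids at identical fluence before committing to a full scan.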